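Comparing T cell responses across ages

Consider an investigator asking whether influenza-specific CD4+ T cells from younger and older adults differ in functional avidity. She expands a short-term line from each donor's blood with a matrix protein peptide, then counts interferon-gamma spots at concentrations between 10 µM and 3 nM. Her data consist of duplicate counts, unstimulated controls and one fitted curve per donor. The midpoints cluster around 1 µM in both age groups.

Similar midpoints show only that most responders behave alike. In polyclonal lines, a high-avidity minority can form a low-dose tail that one sigmoid smooths away. She should dilute to about 10 pM, record each line's lowest concentration giving at least twice background before subtraction, and compare these prespecified endpoints by Mann–Whitney test. Because larger responses also lower endpoints, she must confirm that backgrounds are comparable and that tails persist when curves are scaled to their maxima. The approach is not widely validated, so any tail needs confirming in a fresh titration.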